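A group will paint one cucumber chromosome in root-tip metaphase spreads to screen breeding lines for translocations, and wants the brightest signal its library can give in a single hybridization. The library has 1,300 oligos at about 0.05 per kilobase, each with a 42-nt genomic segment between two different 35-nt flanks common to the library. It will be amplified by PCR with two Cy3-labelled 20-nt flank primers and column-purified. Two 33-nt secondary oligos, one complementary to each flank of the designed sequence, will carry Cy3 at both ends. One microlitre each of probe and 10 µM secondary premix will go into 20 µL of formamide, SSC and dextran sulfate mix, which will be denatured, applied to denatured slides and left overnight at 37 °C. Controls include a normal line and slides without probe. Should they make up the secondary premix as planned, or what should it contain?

At one oligo per 20 kilobases, spread over about 26 megabases, this paint is sparse enough that dyes per target matter. PCR yields two strands, each carrying one primer-derived Cy3, and both can bind a denatured chromosome. The planned secondaries recognize only the designed strand. That strand can carry five dyes, while its complement carries one, giving six per fully occupied site. Secondaries for the complementary flanks would raise the ceiling to ten.

Leftover primers could compete for flanks, but column purification removes most of them, and a 33-base duplex is more stable than a 20-base one. Duplexes of that length should also hold under ordinary formamide conditions at 37 °C. The serious concern about using four secondaries is that they form two complementary pairs. Would they simply consume one another?

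Most would, but most are surplus anyway. If the probe supplies 100 ng of 112-base-pair product, it contains about 1.4 pmol of each flank, against 10 pmol of each secondary at 10 µM. Because everything is denatured together, a probe flank competes for partners on roughly equal terms with the secondary that shares its sequence. Complementary sequences are present in equal totals, so most flanks should find a partner, and that partner will usually be a secondary. Pairing among secondaries therefore need not leave the probe bare. The genomic segments remain available, and the spare short duplexes should wash away.

Unequal concentrations, incomplete occupancy and quenching between neighbouring dyes could all hold the gain below the theoretical 1.7-fold. Extra labelled DNA could also raise background, which the slides without probe will reveal if they receive the premix. The original pair should give a usable paint, but it leaves half the probe strands without amplification.

For the brightest signal, the premix should contain four doubly labelled secondaries, the planned two and their reverse complements, at 10 µM each and denatured together with the probe. Confidence in a gain is moderate, so the two premixes should be compared once on the normal line before screening begins.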